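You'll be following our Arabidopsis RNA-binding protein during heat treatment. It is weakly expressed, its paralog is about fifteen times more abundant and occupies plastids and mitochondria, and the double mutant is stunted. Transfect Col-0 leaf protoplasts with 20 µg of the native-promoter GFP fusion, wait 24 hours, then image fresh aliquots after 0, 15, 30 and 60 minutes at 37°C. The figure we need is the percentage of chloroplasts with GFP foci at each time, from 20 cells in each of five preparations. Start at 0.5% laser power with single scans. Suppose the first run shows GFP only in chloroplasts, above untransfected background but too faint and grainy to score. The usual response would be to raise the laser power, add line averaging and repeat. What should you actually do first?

Before turning up the laser, we should ask whether the faint signal is really GFP. Chloroplasts autofluoresce, and more power would brighten that too, but our signal exceeds the untransfected background, so we have good reason to think there is GFP to collect.

Could we be missing a mitochondrial pool? The paralog occupies both organelles, and a weak signal there could be below detection, so we shouldn't claim that our protein is exclusively in plastids. However, our figure counts chloroplasts with foci, and that doesn't depend on the answer. Nor do the paralog's abundance and the stunted double mutant call for a different background. The paralog is untagged, and we want to see how our protein behaves in otherwise normal cells.

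We might worry that more light will bleach the GFP or stress the chloroplasts into forming foci. That would matter much more if we followed the same cells for an hour, but each time point uses a fresh aliquot, so exposure doesn't accumulate across the series, and the unheated cells receive the same dose. We are also starting at only 0.5% power, which usually leaves plenty of room. Modest line averaging repeats each line within milliseconds, so it is unlikely to blur foci.

Would a stronger promoter be better? It would give us more signal, but RNA-binding proteins often condense in a concentration-dependent way, so we would risk changing the behaviour we want to measure. Graininess points to too few photons, which we can address at the microscope.

I'm fairly confident that the usual response is right. We'll raise the power in steps, add roughly fourfold line averaging, and repeat. We should choose the settings on a spare heated aliquot so that bright foci don't saturate, then keep them fixed across all time points and preparations.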